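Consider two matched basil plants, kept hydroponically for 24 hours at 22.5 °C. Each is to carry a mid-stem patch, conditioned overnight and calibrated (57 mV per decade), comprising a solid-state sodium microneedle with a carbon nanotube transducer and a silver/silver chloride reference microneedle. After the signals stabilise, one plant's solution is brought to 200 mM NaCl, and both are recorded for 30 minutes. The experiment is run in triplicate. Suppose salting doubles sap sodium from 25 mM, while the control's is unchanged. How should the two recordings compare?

We record the sodium needle's potential minus the reference's, so let's start with the sodium term. Going from 25 to 50 mM gives 57 × log(2), or about 17 mV. The higher ionic strength might trim that by up to roughly a millivolt.

Now we ask what else the salt does. It supplies chloride, to which silver chloride responds. If the reference were bare and sap chloride also doubled, its potential would fall by about 17 mV. We would then see roughly 34 mV and mistake a doubling for a quadrupling. A solid-state reference normally carries a chloride-loaded coating that fixes its local chloride, however, and that should hold over 30 minutes. We can confirm this by checking the needle against a conventional reference in two chloride concentrations.

The salt also lowers the solution's water potential by roughly 0.9 MPa, so the basil may lose turgor. Could the needles lose contact? They need only a film of fluid in soft, wet tissue, and half an hour is unlikely to remove it. Lost contact would produce jumps and noise, which we could distinguish from a smooth rise. Any concentration of sodium through water loss is already included in the stated doubling.

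Finally, overnight conditioning can let water collect beneath the sensing membrane and cause drift. Hydrophobic, high-capacitance nanotubes limit this, and we wait for stable signals. To mimic our response, drift would have to reach about 35 mV per hour in only the salted plants, which is implausible.

With a normally coated reference, we should therefore see the salted plant's trace rise after an uptake delay, reaching about 17 mV above its own baseline as sodium reaches 50 mM. The control should stay essentially flat, corresponding to 25 mM. We compare changes from baseline because the patches can have different absolute potentials.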